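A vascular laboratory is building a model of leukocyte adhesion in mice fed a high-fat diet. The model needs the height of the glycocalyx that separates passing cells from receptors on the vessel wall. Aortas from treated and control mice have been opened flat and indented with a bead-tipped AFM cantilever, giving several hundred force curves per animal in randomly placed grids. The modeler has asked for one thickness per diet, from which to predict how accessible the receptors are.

A single thickness cannot describe this wall. Excised endothelium is a patchwork of covered and bare sites, and the adhesion model needs both the covered fraction and the length where a coat exists.

Averaging all the fits supplies neither. Bare cells often stiffen with depth, which a brush model interprets as a short coat on a stiff cell. Even a median then makes lost coverage look like thinning, and the simulation would place a barrier over receptors that may be exposed. The curves must be classified first.

1. Retain curves without a modulus plateau, since they may represent bare sites.
2. Fit F = (16/9)E√R δ^(3/2) near contact and near maximum load to obtain shallow and deep moduli. Here F is force, R is probe radius and δ is indentation.
3. Calculate separation as h = Z₀ − Z + d + δ. The deep fit supplies δ and contact position Z₀, d is deflection, and piezo position Z increases toward the sample.
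4. Fit each curve with F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9, where k_BT is thermal energy. Length L and grafting density N are provisional.
5. Fit a two-component Gaussian mixture to log deep modulus and log L, keeping the best of many random starts. Assign curves to their most probable component. The long, soft one is covered.
6. Keep L, N and the deep modulus for covered sites. Keep only the shallow modulus for bare sites.
7. Report each animal's covered fraction, geometric mean covered length and geometric mean modulus for each class. Add effective coverage, the covered fraction times the mean NL of covered sites.

The algorithm always returns two clusters, so confirm that they are distinct and map into patches. This approach has had limited validation, and "bare" means only that no brush was mechanically detectable. With that qualification, model the two surfaces separately and weight them by area.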